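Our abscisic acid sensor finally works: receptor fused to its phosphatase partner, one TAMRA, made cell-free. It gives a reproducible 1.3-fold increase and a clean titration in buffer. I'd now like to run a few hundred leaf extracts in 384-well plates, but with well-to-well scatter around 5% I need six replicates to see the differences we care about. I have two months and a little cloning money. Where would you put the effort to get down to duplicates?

I'd put the effort into normalising each well to itself. Duplicates will match your six replicates if scatter falls from 5% to about 2.9%, which is realistic if much of it comes from sensor dispensing and well optics.

Dispense the sensor and read it, add extract and read at equilibrium, then add a small volume of saturating ABA and read again. Dividing by the first reading corrects for sensor amount, while the last helps correct for quenching by the extract. Subtract extract-only blanks. Use black nonbinding plates, about 0.01% Tween 20, one sensor batch and at least 30 µL per well, and spin plates before reading at a steady temperature.

Spend the first week on one plate of identical wells, read repeatedly. If rereads vary, increase the flashes or sensor concentration. If wells differ consistently, normalisation should help. Then test spike recovery and serial dilutions in pooled leaf extract, since replicates won't remove matrix bias. Poor recovery calls for dilution or C18 cleanup, and standards are best made in ABA-depleted extract.

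Use the cloning money on a handful of dye-position or linker variants in parallel, with a three-week cutoff. Keep to one dye, since a second can add quenching that binding doesn't release. Include a variant with the dye in an N-terminal tag followed by whichever domain has more accessible tryptophans, as quenching needs close contact. That order may not be best for your pair, so compare it with your current sensor. Reaching about 1.5-fold would give a similar gain to normalising, but is less predictable. If you still fall short, run everything in duplicate and repeat only the close calls.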